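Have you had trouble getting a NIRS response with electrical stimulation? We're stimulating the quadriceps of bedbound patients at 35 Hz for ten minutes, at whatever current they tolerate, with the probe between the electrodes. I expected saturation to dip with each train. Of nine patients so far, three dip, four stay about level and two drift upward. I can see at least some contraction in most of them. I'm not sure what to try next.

My best bet is that most patients aren't contracting enough of the muscle under the probe. A visible contraction can be a tiny fraction of maximum, and the extra blood flow can match or exceed the oxygen cost, giving a flat or rising trace. The other likely cause is fat or oedema over a wasted muscle. NIRS sees to roughly half the optode spacing, so you may be recording mostly superficial tissue, where warming also pushes saturation up.

First, measure skin to muscle depth with ultrasound in everyone and see whether your three dippers are the leanest. Even a few millimetres of fat can shrink a dip. Beyond about 10 to 15 mm, expect a heavily blunted signal, and use a thinner site or your widest spacing. Similar traces at spacings between 1.5 and 3 cm don't rule out fat, since it can blunt them all alike. Then ask anyone who can to tighten the thigh hard for 15 seconds. A dip with voluntary effort but none with stimulation points to inadequate recruitment, while no dip with either suggests depth or placement.

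To get more contraction for the same discomfort, use large electrodes, around 5 by 10 cm, over the motor points, with pulses of about 400 microseconds. Keep 35 Hz, support the knee slightly bent and restrain the ankle. Raise the current every minute or two, since tolerance grows and the recruited fibres tire. Check that the muscle hardens directly beneath the probe.

Short trains can also hide the response, so record three minutes of stable baseline and try a few 10 to 15 second trains a minute apart. Look at total and deoxygenated haemoglobin too. If total drops with each train and rebounds, you are squeezing blood out, whereas a steady climb alongside saturation suggests increased perfusion.

If it stays flat, compare the desaturation slope during brief arterial occlusions at rest and straight after stimulation, which separates consumption from delivery. That needs clinical and ethical approval, with DVT and arterial disease excluded. A steeper slope shows that the muscle is using more oxygen despite level saturation.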